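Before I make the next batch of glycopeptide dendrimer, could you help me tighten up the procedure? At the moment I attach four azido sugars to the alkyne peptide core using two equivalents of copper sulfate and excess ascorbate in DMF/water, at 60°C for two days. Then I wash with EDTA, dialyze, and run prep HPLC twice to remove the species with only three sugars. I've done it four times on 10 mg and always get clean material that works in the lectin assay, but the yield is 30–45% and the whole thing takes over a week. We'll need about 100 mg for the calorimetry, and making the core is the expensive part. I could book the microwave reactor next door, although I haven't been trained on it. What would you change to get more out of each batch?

I'd add a copper ligand and exclude air. The three-sugar species suggests the catalyst dies before finishing, while two days with hot copper and ascorbate can oxidize your core.

Try 2 mg of core at 2–5 mM in degassed DMF/water under nitrogen. Per alkyne, use 1.5–2 equivalents of sugar, 0.5 of copper sulfate premixed with 1–2.5 of THPTA, and 2.5 of fresh ascorbate, added last. Include aminoguanidine, equimolar with ascorbate, to protect lysine and arginine. Run at 30–40°C and check by LC-MS at two, six and sixteen hours. If it stalls, add more sugar and catalyst before working up.

Next, replace dialysis, which can lose small dendrimers, with EDTA treatment and a C18 cartridge, or a size exclusion column if the product is too polar to stick. With complete conversion, one HPLC run should suffice. Compare peak areas across the steps to locate remaining losses, and resubmit any three-sugar fractions you've saved, since they contain good core.

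I'd only train on the microwave if the fourth addition remains slow, then try 60°C for 20–30 minutes.

Scale through 10 mg to batches of 25–30 mg, so one failure can't consume your supply. Before calorimetry, confirm that EDTA is gone, as it strips metals many lectins need, and measure concentration by quantitative NMR, because water and counterions inflate the weight.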